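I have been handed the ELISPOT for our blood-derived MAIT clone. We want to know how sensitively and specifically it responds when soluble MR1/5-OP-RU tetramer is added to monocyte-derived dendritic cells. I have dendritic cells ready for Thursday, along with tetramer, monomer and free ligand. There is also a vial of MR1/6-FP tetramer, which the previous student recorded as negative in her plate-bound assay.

A 6-FP tetramer that does nothing on a plate can still stimulate a clone when dendritic cells receive a lot of it. Coating tests direct recognition, whereas these cells take up the reagent and can move its cargo onto their own MR1. Her negative result therefore does not cover my wells. The upturn is known from just one clone and its cause is unsettled, so I need to look for it myself.

I will run matched dilutions of both tetramers from 0.005 pM to my highest intended dose. The 5-OP-RU midpoint should be around 0.2–1 pM, so a dose borrowed from a cell line protocol could be several hundredfold too high.

Most importantly, every 6-FP dose gets dendritic cells and T cells, and I will plot that series separately. Background will be both cell types without reagent. Assuming a flat control would exaggerate specificity at the top. My working dose must give a clear, unsaturated agonist response while 6-FP stays at background.

I will fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope, and compare EC50 values by an extra sum-of-squares F-test. If 6-FP climbs without leveling off, I will report only where it leaves background.

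Any climb calls for coated reagent, wells without dendritic cells, and anti-MR1 against its isotype. I will block across the series, since a roughly thirtyfold shift in the agonist curve could be invisible at saturation.

To compare formats per ligand, I will multiply tetramer concentration by four, assuming full occupancy. Monomer should be roughly four times as potent as tetramer and twenty times as potent as free ligand.

Finally, if 5-OP-RU is transferred, the response should vanish with MR1-knockout presenting cells, return with wild-type MR1 and stay absent with a mutant unable to present it. Calling 6-FP an agonist would still require its own controls.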